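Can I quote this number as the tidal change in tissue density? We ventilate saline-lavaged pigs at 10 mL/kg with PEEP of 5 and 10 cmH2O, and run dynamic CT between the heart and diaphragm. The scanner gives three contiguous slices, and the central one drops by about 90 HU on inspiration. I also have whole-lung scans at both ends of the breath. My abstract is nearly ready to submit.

Quoting 90 HU would probably sell the tissue's change short. The lung slides caudally as it inflates, so your inspiratory image contains tissue that began nearer the hila. You might expect that tissue to be better aerated, given basal collapse, but only the nearest few millimetres count. Over that distance, density in pigs climbs cranially by around 3 HU/mm. The arriving tissue is denser and cancels some of the fall.

Start by confirming this in your animals, because other groups have had mixed results. Make sure your three slices were captured together during ongoing ventilation, as holding a breath recruits lung and can change the gradient. Mask out large vessels and bronchi consistently, since a few stray pixels can move the mean. Then fit a line to inspiratory mean density against position. Its slope is g, counted as positive if the cranial side is denser.

Next, map your expiratory whole-lung scan onto the inspiratory one with deformable registration. Once you have seen that the anatomy lines up, average the caudal displacement over your slice to get d. Do this at both PEEP settings, and look at ventral, middle and dorsal bands individually. After lavage, the middle third tends to travel furthest.

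With changes defined as inspiration minus expiration, use:

Tissue change = observed change − g × d.

If your g were 3 HU/mm and your d were 5 mm, you would get −90 − 15 = −105 HU. This estimate has no direct validation, so test it in your volume scans by comparing the change in tracked tissue with the change at a fixed plane. Don't substitute the gap between the dynamic slice and the whole lung, which also reflects regional differences and breath holding.

If the deadline comes first, call the 90 HU a probably conservative fixed-plane fall.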